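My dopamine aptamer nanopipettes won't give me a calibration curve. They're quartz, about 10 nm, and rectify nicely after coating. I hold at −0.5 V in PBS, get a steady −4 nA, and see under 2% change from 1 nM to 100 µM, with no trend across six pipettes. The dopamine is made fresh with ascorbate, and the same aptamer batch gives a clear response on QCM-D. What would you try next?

I'd stop holding at −0.5 V and read near +0.5 V (inside relative to bath), on the low current branch. Binding contracts the dopamine aptamer layer, concentrating its charge and probably slowing ions within it. Both effects lower the positive current, but they tend to cancel at negative bias. Your QCM-D result makes a bad aptamer unlikely.

1. Check the voltage first. Sweep from −0.8 to +0.8 V in buffer until the curves overlap, add 100 µM dopamine, and repeat after 10 to 15 minutes. Plot percentage change against voltage, ignoring the region near zero, and calibrate where the response best exceeds the noise. Titrate a fresh tip from femtomolar levels, since these sensors can saturate by 1 nM.

2. If both branches are flat, check coupling inside the tip. Bare and silanised quartz also rectify, so compare curves after each step. Aminosilane should weaken or reverse rectification, and DNA should shift it back. For thiol coupling, use fresh maleimide linker and freshly reduced, desalted aptamer.

3. If coupling looks right, match your QCM-D buffer and folding procedure. Dopamine aptamer switching can depend on magnesium and calcium, so artificial cerebrospinal fluid is also worth trying.

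Keep ascorbate and pH matched in every solution, including the blank, and normalise each pipette to its own baseline. If everything stays flat, try tenfold diluted PBS on both sides to reduce charge screening, bearing in mind that affinity may change. Once you get a response, confirm it against a scrambled sequence.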